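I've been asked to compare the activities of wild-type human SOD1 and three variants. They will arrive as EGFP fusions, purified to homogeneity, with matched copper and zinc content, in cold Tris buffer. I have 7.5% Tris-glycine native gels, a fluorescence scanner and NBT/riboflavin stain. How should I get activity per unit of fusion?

Unequal metal loading is the obvious worry, but these preparations are matched.

On a gel, I would be attributing everything at one position to one protein, and a single coordinate can't separate candidates that coincide. X-ray spectroscopists meet this when, by calculation, two different iron cores give the same peak area. For it to hurt me, a second dismutase would have to be in the lane. In mouse cell lysates there is one: endogenous SOD1 crowds SOD1-EGFP on this gel and should make poor variants look better, which is why those experiments need tdTomato.

My samples are pure, so all the activity belongs to the fusion, and EGFP will do. I'll choose a loading at which both signals are linear, run the gel cold, scan it and stain it. Then I'll divide clearing by fluorescence for the same species throughout, and normalize to wild type.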